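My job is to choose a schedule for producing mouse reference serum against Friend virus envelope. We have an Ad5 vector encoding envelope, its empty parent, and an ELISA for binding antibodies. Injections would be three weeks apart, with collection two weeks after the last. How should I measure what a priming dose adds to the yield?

Both doses would travel in the same shell, and a host's memory of a shell can change its response to the next load. If I use the empty parent as a blank, I build that change into my baseline.

Ordinarily, prior Ad5 lowers or abolishes mouse antibody and CD8 responses to encoded antigens, making a prime look too good. Friend virus happens to be an unexplained exception, in which binding antibodies can rise. Then I'd undervalue the prime and might drop a useful dose. That evidence is thin and labs differ, so I have to establish the direction myself.

Either way, empty vector is no blank. I'll run vaccine twice, buffer then vaccine, empty vector then vaccine, and buffer twice, with matched doses, route and timing. The first minus the second, in mean log titer, is my answer. The third minus the second gives the vector's effect, which I'll test two-sided, with a confidence interval. That figure applies only to antibodies, so T cells and protection would each need their own estimate.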